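# A linker that matches a stem's residue count can still mislead

A stem joins the enzyme FUT8 to its membrane anchor. Replacing this stem with a flexible linker of matching residue count roughly halves activity per amount of enzyme. A linker about half as long preserves full activity, while a minimal one nearly abolishes it. Testing only the usual matched or minimal replacement therefore makes the native sequence look necessary for full activity when it is not.

The stem is predicted to be helical, and one untested explanation is that a matched flexible chain holds the catalytic domain at the wrong distance from the membrane. Alternatively, too much disordered chain may itself cause the harm. Either way, choose lengths by performance rather than calculated reach.

To preserve FUT8 activity when replacing its 79-residue stem, use a 44-residue glycine-serine linker. This replacement still lowers abundance, speeds degradation, weakens association with wild-type enzyme and leaves some protein in the endoplasmic reticulum. Full activity therefore does not mean that the stem's other functions survive.

For another anchored enzyme, check before blaming lost sequence. Express count-matched and roughly half-length replacements in knockout cells, with wild-type and empty-vector controls. In three independent transfections, measure lysate activity per amount of enzyme, counting clipped forms too. If the matched linker approaches wild type, keep it. Otherwise, if the shorter one clearly wins, prefer it: linker choice contributes to the deficit, though this does not show how. If neither approaches wild type, try other lengths, another spacer or partial deletions before calling the sequence essential.

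The effect is established for overexpressed human FUT8 with glycine-serine linkers. The matched linker's deficit is clear in lysate assays but slight in cellular glycosylation, so a cellular readout alone can hide it. Other enzymes may share the problem, and for them half length is a starting point rather than a known optimum.

A count-matched linker is enough when it already gives wild-type activity. Use point substitutions when the question concerns particular side chains. An active soluble, stemless form is enough when the question concerns only catalysis.

Otherwise, include an intermediate length from the start and judge from the best-performing replacement. If any replacement reproducibly reaches wild-type activity, conclude that activity does not require the native stem sequence under those conditions.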